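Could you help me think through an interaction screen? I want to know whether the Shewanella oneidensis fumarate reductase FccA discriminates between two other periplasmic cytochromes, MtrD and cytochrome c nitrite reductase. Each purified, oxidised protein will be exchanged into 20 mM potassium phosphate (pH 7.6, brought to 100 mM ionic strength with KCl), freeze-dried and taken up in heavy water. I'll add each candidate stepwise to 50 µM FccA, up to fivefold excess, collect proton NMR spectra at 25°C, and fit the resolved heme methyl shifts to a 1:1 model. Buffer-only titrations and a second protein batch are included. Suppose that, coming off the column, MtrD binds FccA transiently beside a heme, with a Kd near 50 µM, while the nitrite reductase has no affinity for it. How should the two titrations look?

Heme methyl titrations work best on small, soluble, low-spin cytochromes. They rely on paramagnetic shifts moving signals clear of the protein envelope, on a stable oxidation state, and on exchange fast enough to average the free and bound positions. Your proteins are larger, but oxidised FccA has the necessary low-spin hemes, and a transient complex with a Kd near 50 µM should be in fast exchange for the small shifts expected.

The preparation also assumes that the proteins survive freeze-drying. To change your answer, it would have to inactivate much of the MtrD or create a binding surface on the nitrite reductase. That seems unlikely. These c-type hemes are covalently attached, and potassium phosphate largely avoids the acidification that sodium phosphate undergoes on freezing. Heme shifts are also very sensitive to ligation and folding, so substantial damage should show against a spectrum taken before drying.

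Size is the other consideration. FccA is about 64 kDa and its MtrD complex roughly 100 kDa, so lines will broaden, and both partners will add their own heme signals. This may cost you a few overlapping methyls, but you need only follow those that remain resolved.

I would expect the screen to discriminate clearly. With MtrD, methyls of the FccA heme beside the contact should move progressively, probably by hundredths of a ppm, with some broadening, while distant hemes change little. At 50 µM FccA, about 38% will be bound at one equivalent, 59% at two and 81% at five. The curve will therefore bend without quite reaching a plateau, and a quadratic 1:1 fit allowing for ligand depletion and dilution should return a Kd near 50 µM. With nitrite reductase, its own signals will grow, but the FccA positions should match the buffer-only titration, leaving no binding curve to fit.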